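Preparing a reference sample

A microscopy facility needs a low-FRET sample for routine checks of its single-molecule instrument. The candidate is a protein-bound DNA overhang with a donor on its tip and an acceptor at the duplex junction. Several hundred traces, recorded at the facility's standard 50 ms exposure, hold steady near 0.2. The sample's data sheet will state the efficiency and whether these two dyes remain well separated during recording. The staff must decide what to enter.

Low tip-to-junction FRET can mislead when it is used to claim that an overhang never loops, because the tip may approach the duplex elsewhere. Such a claim calls for several acceptor positions. This data sheet, however, concerns only the two labeled sites, whose separation is exactly what the measurement reports. The existing construct is sufficient. Apply the usual background, leakage and detection corrections, fit the peak, and enter its mean and width. State that no close approach between the dyes was detected at 50 ms resolution.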